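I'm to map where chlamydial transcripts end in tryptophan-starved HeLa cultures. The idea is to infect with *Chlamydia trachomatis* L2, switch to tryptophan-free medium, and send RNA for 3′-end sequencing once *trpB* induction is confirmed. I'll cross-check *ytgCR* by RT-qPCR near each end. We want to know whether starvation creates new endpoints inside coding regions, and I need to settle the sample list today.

The only check before sequencing is *trpB*, and that gene responds under conditions that leave *ytgCR* unpolarized. Indolmycin and interferon-gamma reduce the *ytgCR* 3′:5′ ratio, but merely removing tryptophan doesn't, so my libraries could miss real downstream loss.

I'll set up matched HeLa flasks with full medium, tryptophan-free medium, and that same depleted medium plus 120 µM indolmycin, all treated over hours 8 to 28 of infection. Then I'll check the ratio before making libraries. If it falls nowhere, I'll stop and troubleshoot. If it falls with the drug, I'll sequence all three conditions.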